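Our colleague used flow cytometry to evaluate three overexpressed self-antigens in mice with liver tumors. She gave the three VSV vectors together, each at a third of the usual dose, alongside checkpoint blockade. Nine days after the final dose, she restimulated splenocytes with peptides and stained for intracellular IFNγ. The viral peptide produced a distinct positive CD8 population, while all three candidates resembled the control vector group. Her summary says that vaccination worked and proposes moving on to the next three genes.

T cells recognizing a VSV-delivered tumor self-antigen may still be accumulating when the antiviral population starts to shrink. At a divided dose, they can remain below detection on day 9 and be measurable three weeks later. This affects a cytometer just as it does an ELISPOT reader. Her viral control shows that dosing and staining worked, but it cannot show that the candidates have had enough time.

Before replacing them, she should repeat the experiment with mice preassigned to about days 10 and 30 after the last dose, and decide on the later group. Each date needs blockade-only mice and irrelevant-antigen vector controls matched for total dose and blockade. Keeping her gates consistent, she should subtract the unstimulated percentage of IFNγ-positive CD8 cells from the stimulated percentage and retain candidates that exceed the same-day vector controls. Any still negative deserve individual testing at full dose.

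She should also report deaths, because selective survival can exaggerate a rise. The delay is not established across antigens or models, so her two harvests will help show whether it applies here.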